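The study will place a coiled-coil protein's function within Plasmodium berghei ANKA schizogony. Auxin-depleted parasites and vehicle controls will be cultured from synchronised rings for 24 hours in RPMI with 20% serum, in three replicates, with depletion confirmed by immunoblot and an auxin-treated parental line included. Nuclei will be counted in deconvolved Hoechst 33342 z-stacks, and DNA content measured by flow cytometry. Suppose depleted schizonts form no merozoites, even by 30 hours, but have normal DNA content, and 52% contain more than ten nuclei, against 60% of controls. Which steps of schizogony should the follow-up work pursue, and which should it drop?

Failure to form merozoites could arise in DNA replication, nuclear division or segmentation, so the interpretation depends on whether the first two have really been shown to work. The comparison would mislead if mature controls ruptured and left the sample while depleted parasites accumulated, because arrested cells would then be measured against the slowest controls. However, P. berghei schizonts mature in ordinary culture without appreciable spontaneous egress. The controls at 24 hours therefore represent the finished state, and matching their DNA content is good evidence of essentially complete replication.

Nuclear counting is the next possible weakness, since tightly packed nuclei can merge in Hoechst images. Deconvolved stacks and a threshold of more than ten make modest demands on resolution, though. The opposite error matters more here, because one nucleus could be counted several times. Plasmodium separates its chromosomes within an intact envelope, which Hoechst does not show, and the last nuclear division accompanies budding. Cells that never bud may therefore hold several DNA foci in each undivided nucleus. The 52% figure supports largely successful chromosome segregation, but leaves division untested.

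Follow-up should pursue the final nuclear division as well as segmentation, and drop replication, egress and invasion. The first step is to count Giemsa-stained nuclear bodies and Hoechst foci separately in each culture, using the same bins. If the counts agree in controls but Giemsa falls well short after depletion, a failed last division becomes likely. Crowded nuclei can merge on smears, so envelope imaging should confirm the reading.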